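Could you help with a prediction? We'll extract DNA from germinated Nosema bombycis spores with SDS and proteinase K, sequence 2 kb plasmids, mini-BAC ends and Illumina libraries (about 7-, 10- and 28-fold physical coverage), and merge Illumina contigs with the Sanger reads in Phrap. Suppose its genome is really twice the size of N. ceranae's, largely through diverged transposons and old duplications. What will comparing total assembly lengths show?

Assembly length reflects both genome size and how the reads were handled, and those errors need not cancel between two projects. The obvious risk is that repeats collapse, preferentially shrinking the more repetitive N. bombycis genome. However, collapse mainly affects nearly identical copies. Diverged transposons and old duplications carry enough differences for Sanger reads and Illumina contigs to separate them, helped by paired ends. Erasing a twofold difference would require losing nearly all the extra sequence, which is implausible for such copies.

Conversely, unmerged alleles or redundant Illumina and Sanger contigs could inflate your total. Phrap should merge most closely matching overlaps, so I would expect a modest excess, recognisable in part as near-identical contigs at reduced depth. Your coverage figures are also physical, so base coverage will be lower and some gaps will remain, but the combined libraries should recover most of so small a genome.

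You should therefore see an N. bombycis assembly roughly twice as long, around 15 to 16 Mb against about 8 Mb for N. ceranae. Use the same minimum contig length and contaminant filtering for both. The exact ratio will be approximate, but the expansion should be clear.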